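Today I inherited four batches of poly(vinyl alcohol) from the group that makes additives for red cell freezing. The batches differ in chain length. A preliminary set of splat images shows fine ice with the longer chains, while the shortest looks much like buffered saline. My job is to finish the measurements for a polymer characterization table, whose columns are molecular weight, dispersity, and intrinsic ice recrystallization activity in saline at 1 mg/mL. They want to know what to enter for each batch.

Most people would start by comparing each polymer in saline with saline alone. Before doing that, I should think about whether it could shortchange the batch that looks inactive.

That can happen when a cell-free result is used to explain the survival of frozen cells. Cells may change an additive's behavior, so dismissing the mechanism would call for additive plus cells against cells alone as well. But my column is intrinsic activity in saline. The system being described contains no cells, and the usual comparison measures exactly that system. I'll go ahead with it.

1. I'll dissolve each batch completely at 1 mg/mL in the same stock of buffered saline, keeping some stock as the blank. A known inhibitor will serve as the positive control.
2. I'll make at least three independent preparations of each solution, since several fields from one wafer don't count as separate replicates.
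3. For each wafer, I'll let 6 μL fall about 1.5 m onto a slide at −78 °C, then hold it at −8 °C for 20 minutes.
4. I'll image under polarized light at a fixed magnification and average the sizes of the ten largest crystals per field to obtain G.
5. I'll calculate 100 × G(polymer)/G(saline), using the blank from the same session, and report the mean and spread across preparations. Lower percentages mean stronger inhibition.

My attention belongs on keeping salt concentration, annealing temperature, and timing constant, because each affects grain size and could distort the ranking.

If the shortest batch remains indistinguishable from the blank while the positive control works, its entry will be "no detectable inhibition at 1 mg/mL in buffered saline." The assay conditions will go in a footnote, and that will complete the table.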